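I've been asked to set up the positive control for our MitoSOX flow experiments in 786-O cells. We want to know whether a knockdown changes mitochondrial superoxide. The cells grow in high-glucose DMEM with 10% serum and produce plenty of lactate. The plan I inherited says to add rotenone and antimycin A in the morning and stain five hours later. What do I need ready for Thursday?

Above all, I need glucose-free medium. Glycolytic cells can spend hours in these inhibitors with little rise in MitoSOX, even at high doses, probably because glucose keeps supplying ATP and NADPH. Starvation alone does little too. The big increase takes both together.

I'll make glucose-free DMEM with normal glutamine and cystine, plus dialyzed serum so I don't put sugar back. After two warm PBS rinses, the cells get that medium with 0.5 µM rotenone and 100 µM antimycin A. That's a lot of antimycin, so I'll try 1–10 µM alongside. At 4–6 hours I'll stain with 5 µM MitoSOX for 30 minutes in glucose-free buffer, wash, and run them promptly.

I also need a compatible viability dye. Cells rich in SLC7A11 can die this quickly without glucose, so I'll include an earlier harvest.

Labs don't all see this dependence, so Thursday's plate must test it: vehicle and inhibitors, each with and without glucose. I'll keep the shortest treatment that clearly moves the live-cell median.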